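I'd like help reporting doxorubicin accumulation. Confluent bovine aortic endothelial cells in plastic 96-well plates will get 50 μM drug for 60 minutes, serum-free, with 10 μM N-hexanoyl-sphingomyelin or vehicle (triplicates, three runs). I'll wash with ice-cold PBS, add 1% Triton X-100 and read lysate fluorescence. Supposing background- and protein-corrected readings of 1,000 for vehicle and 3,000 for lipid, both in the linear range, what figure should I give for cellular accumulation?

The arithmetic gives me 3,000 divided by 1,000, or three, so I need to consider whether that ratio fairly represents drug in the cells.

Doxorubicin can adsorb to plastic, and I wonder whether the lipid could make more of it survive the washes, to be released by Triton. To explain the result, that extra deposit would have to supply 2,000 units, twice the whole vehicle signal. Yet a confluent monolayer covers the floor of each well, the walls are washed, and the lipid is zwitterionic and present at only a fifth of the drug concentration. It offers no strong charge attraction for doxorubicin and is much more likely to enter cell membranes than to form a wash-resistant drug trap. Cell-free wells with drug, with and without lipid, would measure this, but I expect a small contribution.

I also think about DNA, which quenches bound doxorubicin and remains in a Triton lysate. A similar quenched fraction in both groups cancels in the ratio. If binding approaches saturation, the fluorescence ratio could differ somewhat from the ratio of drug amounts, and standards spiked into cell lysate would show that. It is chiefly a reason to avoid converting these readings to absolute amounts using buffer standards, and it gives me no grounds to substitute another figure.

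I would report a threefold accumulation of cell-associated doxorubicin with N-hexanoyl-sphingomyelin, measured as protein-normalised lysate fluorescence after 60 minutes at 50 μM. That is 300% of vehicle, or a 200% increase. Average the triplicates within each run, calculate each run's ratio, and give the mean and spread of those three ratios.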